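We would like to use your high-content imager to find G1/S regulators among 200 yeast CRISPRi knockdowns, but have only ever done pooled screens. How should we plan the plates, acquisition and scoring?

I'd run an arrayed screen of fixed cells, looking for changes in size and G1 fraction, then film the best 20 or so and score G1 duration at matched birth size. Size alone also picks up later cell cycle delays and slow growth. Slower daughters gain less volume in about the same time, which can mimic early Start or hide a delay.

Use two or three guides per gene in separate wells, with three independent cultures on different days. At two guides each, a replicate fits on two 384-well glass-bottom plates with the edges unused. Scatter about 16 non-targeting wells across each plate, add CLN3 and WHI5 knockdowns as large and small controls, and change positions between replicates. Pilot the controls first to choose an induction time, trying roughly 6, 12 and 18 hours.

Grow in low-fluorescence synthetic medium, diluting so that cultures stay below an OD600 of about 0.5. This is the main trap after pooled work, because wells grow at different rates and overgrown ones accumulate in G1. Fix in 4% formaldehyde for 15 minutes, wash, disperse clumps, stain with DAPI and fluorescent concanavalin A, and spin a sparse layer onto concanavalin A-coated glass. Use a 60x water objective if available, autofocus in each field, and collect 500 to 1,000 cells per well. If your strains already carry Whi5 and Myo1 reporters, live imaging gives better staging.

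Segment with Cellpose or YeaZ and check bud assignments by eye. Score the unbudded fraction and the median mother volume of cells with tiny buds, normalised to each plate's controls, treating wells as replicates. Larger budding size with more unbudded cells suggests delayed Start, while smaller size with fewer suggests early Start. Shortlist some normal-sized strains with more unbudded cells too. Require agreement between guides, and collect growth curves to flag generally sick strains.

For the hits, image at least 100 daughters each, every three to five minutes at 30°C, to measure birth size, G1 duration and budding size. Exclude those born in the last 100 minutes, bin by birth size, and average the differences from control in median G1 minutes. Check that slowing controls to your hits' growth rates with poorer carbon sources leaves this timing unchanged, especially beyond two-hour doublings. Confirm knockdown by qPCR and check neighbouring genes, since guides in shared promoters can repress both.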